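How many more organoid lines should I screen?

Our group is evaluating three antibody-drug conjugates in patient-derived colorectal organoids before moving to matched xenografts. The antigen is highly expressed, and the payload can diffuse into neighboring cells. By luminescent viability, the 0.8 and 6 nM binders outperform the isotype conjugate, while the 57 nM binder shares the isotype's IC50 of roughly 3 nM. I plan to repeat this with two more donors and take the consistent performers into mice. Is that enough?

More donors could reproduce the same result and still lead you to discard your best conjugate. At 3 nM, where nonspecific killing is already substantial, the weakest binder's occupancy is roughly C/(C + Kd) = 3/60, or 5%, before allowing for avidity. It has had little chance to show targeted killing. Organoids also lack a circulation, so they cannot reveal whether tighter binders lodge beside vessels or leave the blood sooner.

Spend the effort confirming internalization and specific binding of the finished conjugates, at concentrations well above Kd. Take all three forward if those results and their quality are satisfactory.

In the xenografts, match molar dose and drug loading, and include the isotype to establish target dependence. Generous doses can make everything look effective, so descend in threefold steps. Choose the tolerated conjugate that still controls tumors at a low dose after six to seven weeks.

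A moderate binder is not guaranteed to win, as the evidence covers few antibodies. Staining tumors for human IgG at 24–72 hours and following serum antibody for at least three weeks will test the explanation in your models.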